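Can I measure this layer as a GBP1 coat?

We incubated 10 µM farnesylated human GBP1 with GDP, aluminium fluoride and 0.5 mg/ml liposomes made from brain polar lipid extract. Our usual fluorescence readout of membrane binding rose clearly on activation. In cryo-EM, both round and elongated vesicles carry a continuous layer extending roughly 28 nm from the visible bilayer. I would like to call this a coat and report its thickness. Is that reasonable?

Yes, go ahead. The deciding detail is your brain polar lipid extract, which supports stable coats with this activator.

Misidentification is mainly a concern with Folch fraction I. There the protein tends to pack its farnesyl tails into its own assemblies, leaving discs and short stacks among largely naked vesicles. Making Folch more anionic with phosphatidylserine or PI(4,5)P2 does not cure that, although 25% cholesterol restores binding. Labs have had mixed outcomes with these lipid preferences, so each batch deserves a binding check, which your fluorescence reading has already supplied.

Your images agree with that reading. A free disc is about 59 nm across and has a dense hub, whereas your layer sits on a bilayer and follows vesicles of different shapes. Its depth also fits a coat.

Measure perpendicular to the membrane, from the outer leaflet to the edge of the protein density, wherever both are sharp. Average several positions per vesicle, then report the mean and spread across vesicles. State the extract and nucleotide in the legend.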